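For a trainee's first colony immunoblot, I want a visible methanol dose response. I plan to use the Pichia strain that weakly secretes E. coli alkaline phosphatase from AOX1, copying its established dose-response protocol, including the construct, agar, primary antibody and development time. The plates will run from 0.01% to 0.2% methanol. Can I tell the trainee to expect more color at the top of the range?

A methanol series can look flat with a strong secretor, as when the albumin MutS strain stains equally at 0% and 1% over buffered complex agar. Here, though, I'm copying the alkaline phosphatase setup, which does respond to dose, from background at 0.01% to clear staining at 0.2%. That behavior belongs to the setup as a whole, so I can't credit weak secretion alone, but I'm changing none of it. I'll run the series as written and tell the trainee to expect a clear difference between its ends.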